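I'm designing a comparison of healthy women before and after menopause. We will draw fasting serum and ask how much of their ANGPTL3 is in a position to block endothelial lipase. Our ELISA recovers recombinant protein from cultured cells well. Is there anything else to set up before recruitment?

Put the same monoclonal on both sides of your sandwich: biotinylated 1G12 for capture and ruthenium-labelled 1G12 for detection. This selects trimers, because a monomer carries the epitope only once. Good recovery of cell-made protein is false comfort, as that is largely trimer, whereas the main form in healthy serum is full-length monomer that is unlikely to block the enzyme. Total readings can thus greatly inflate your estimate. Check any alternative clone on size-fractionated serum with separate trimer and monomer spikes. Calibrate with verified trimer, and report ANGPTL3/8, another inhibitor, from its own assay.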